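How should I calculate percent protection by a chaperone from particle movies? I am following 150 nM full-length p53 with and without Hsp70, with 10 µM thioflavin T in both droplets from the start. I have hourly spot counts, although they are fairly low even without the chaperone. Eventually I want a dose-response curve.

Most people would calculate 100 × (1 − treated/control) immediately, but your control may already be inhibited. At 10 µM, thioflavin T itself can restrain dilute p53 aggregation. Rerun near 1 µM, where single aggregates remain visible and assembly is largely unaffected. First incubate p53 with 0, 0.5, 1, 5 and 10 µM dye, match the dye levels at the finish, and compare spot numbers, sizes and brightness. Take the lowest concentration that supports live imaging and behaves like no dye. Then titrate Hsp70 and apply the formula.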